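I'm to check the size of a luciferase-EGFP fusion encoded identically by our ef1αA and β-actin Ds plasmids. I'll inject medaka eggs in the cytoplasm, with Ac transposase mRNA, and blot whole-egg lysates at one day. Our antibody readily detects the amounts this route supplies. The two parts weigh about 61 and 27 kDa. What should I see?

Two constructs will share one delivery condition, which could leave one well short of its best. DNA-based sensors are misjudged that way, since a strand that seems silent at one temperature can respond at another.

Here the condition is injection site. The promoters tie in cytoplasm, whereas ef1αA alone gives about 3.5 times more in yolk, so my ef1αA lane probably will understate its capacity. But that misleads only if my answer depends on quantity. I'm reading a band's position, and there will be enough protein to see it.

I'll inject the cytoplasm as usual, with 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and harvest after a day at 28°C. Beside a ladder and uninjected control, both plasmids should give a band near 88 kDa.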